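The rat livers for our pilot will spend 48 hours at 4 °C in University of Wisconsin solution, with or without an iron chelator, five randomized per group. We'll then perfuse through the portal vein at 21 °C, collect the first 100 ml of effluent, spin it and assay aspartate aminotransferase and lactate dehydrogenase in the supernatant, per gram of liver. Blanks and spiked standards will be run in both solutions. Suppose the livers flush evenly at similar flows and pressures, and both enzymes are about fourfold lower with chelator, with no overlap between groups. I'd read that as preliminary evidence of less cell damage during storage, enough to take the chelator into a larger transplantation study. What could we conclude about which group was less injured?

I need to know whether the chelator could lower both enzymes in the effluent without sparing any cells. Besides binding iron, it could bind other metals, absorb light or inhibit the assay reactions. Blanks and spiked standards in both solutions would expose that interference. Fresh spikes wouldn't reveal slow inactivation over 48 hours, but neither enzyme needs a metal cofactor and their chemistries differ, so a matching fourfold loss is implausible.

Could it alter vascular tone and leave enzyme trapped? The livers flush evenly at similar flows and pressures, and 100 ml is dozens of times a rat liver's vascular volume. Neither poor washout nor a delayed peak looks able to explain the gap.

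The storage solution isn't inert either. It is viscous, and its lactobionate binds some iron, but both groups get it, so I am measuring the chelator's added benefit. Swelling could shift the per-gram denominator by tens of percent, nowhere near fourfold. Residual red cells could contribute lactate dehydrogenase, but spinning removes intact ones, and hemolysis is a poor explanation for an equal change in aspartate aminotransferase, which is far richer in liver.

Perfusing at 21 °C also starts rewarming, which could add some injury. Still, the first effluent should mostly carry enzyme that leaked over two days, and protection during those few warmer minutes would also favor pursuing the chelator.

With five randomized livers per group, complete separation has a two-sided chance probability of 2 in 252, or about 0.008. The two enzymes report the same leakage, so I count them as one finding.

Given those results, I would conclude that the chelator group suffered less cell membrane damage through storage and the initial flush. Graft function remains untested, and I would take the chelator into the larger transplantation study as planned.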